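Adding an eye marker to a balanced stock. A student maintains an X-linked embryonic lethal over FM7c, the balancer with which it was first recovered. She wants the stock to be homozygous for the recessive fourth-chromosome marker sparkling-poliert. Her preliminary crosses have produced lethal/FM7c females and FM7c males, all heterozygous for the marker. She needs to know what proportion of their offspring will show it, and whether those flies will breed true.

Expect about one quarter of each surviving class to show the marker. This expectation would fail with FM7-A, Tb¹, an X;4 translocation whose essential X tip and rDNA lie on an unmarked fourth chromosome. Males with that balancer need the unmarked fourth, which prevents marker homozygosity and distorts ratios. This student's balancer is FM7c, however, and its X tip is attached, so ordinary independent assortment applies. She should intercross her flies, collect sparkling lethal/FM7c virgins and sparkling FM7c males, and mate them. The resulting stock will breed true for the marker.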